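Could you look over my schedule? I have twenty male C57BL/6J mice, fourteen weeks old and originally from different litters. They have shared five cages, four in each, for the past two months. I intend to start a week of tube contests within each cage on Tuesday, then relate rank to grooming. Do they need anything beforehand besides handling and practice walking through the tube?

You can start on Tuesday. I would add resident-intruder sessions for unfamiliar males living alone, because tube meetings by themselves are unlikely to give them steady ranks in a week. Yours have had two months in shared cages to work out their relationships.

Test all six pairs per cage daily, alternate their entry ends, and order the mice by wins. Labs have had mixed experiences with rank stability, so make sure each order survives four successive round robins and is more repeatable than chance. Then go ahead with your grooming comparison.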